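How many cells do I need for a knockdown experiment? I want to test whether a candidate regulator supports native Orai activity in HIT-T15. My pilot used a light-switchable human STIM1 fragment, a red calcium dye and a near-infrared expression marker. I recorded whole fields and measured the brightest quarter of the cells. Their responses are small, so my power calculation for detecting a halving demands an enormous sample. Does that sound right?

Most people would accept that number or add DNA to boost the signal. Both choices assume that your brightest cells respond best. When this actuator relies on endogenous Orai in HIT-T15, they can respond worst, so your pilot may understate the available signal.

Reanalyze every positive cell, including barely visible ones and nonresponders. Calculate (F − F0)/F0 around 100 seconds from an unstimulated baseline, plot it against marker intensity, and run a two-sided correlation test. Plot F0 as well, since elevated baselines shrink this measure. Evidence for the decline is limited, so rely on your own curve.

If it slopes downward, reduce the DNA and repeat the pilot. Fix one expression window for both control and knockdown. Then redo the power calculation, taking half the new control mean as the effect and using the variation between independent transfections.

Co-expressing human Orai1 should make responses largely insensitive to expression, which makes it a useful positive control. Keep it out of the main comparison, because your question concerns the native channels.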